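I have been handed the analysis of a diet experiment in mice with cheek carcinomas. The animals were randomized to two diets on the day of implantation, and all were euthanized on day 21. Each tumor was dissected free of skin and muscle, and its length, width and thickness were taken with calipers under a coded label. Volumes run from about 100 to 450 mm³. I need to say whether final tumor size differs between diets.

Calipers measure whatever lies between their jaws, and in a living mouse's cheek that includes normal muscle. This is why a reading around 100 mm³ there can mean hardly any tumor. Had such readings determined entry or served as baselines, I would want imaged volumes before trusting the allocation or any fold-change.

These tumors, though, were measured after the surrounding tissue had been removed. My smallest values describe actual lumps on the bench. Thickness was measured directly, so I am not inferring it from width, and allocation happened before anyone took a reading. I can use the numbers in the ordinary way.

I will confirm that the sheet uses the ellipsoid formula, π/6 × length × width × thickness, and that every randomized mouse is accounted for. Then I will plot individual volumes and compare log volumes between diets, allowing for cage because cage mates share food. I will report the ratio of geometric means with its 95% confidence interval. The small tumors stay in, and I have no reason to ask for scans.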